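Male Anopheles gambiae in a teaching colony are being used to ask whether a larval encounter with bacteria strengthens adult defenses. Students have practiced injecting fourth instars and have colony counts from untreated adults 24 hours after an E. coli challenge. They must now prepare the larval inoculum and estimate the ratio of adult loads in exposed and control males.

A quick test with heat-killed cells could wrongly suggest that larval exposure does nothing. The load ratio falls below one when extra immune activity reaches adulthood. If that requires continuing stimulation, degradable dead cells should give about one, while surviving bacteria or undegradable beads should give less, typically under half. It follows that larvae should receive live, tetracycline-sensitive E. coli, with untreated, broth, killed-cell and microsphere groups for comparison. Challenge with a resistant strain and count on tetracycline to exclude carryover. The premise remains tentative, so test it by contrasting beads with dead cells.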